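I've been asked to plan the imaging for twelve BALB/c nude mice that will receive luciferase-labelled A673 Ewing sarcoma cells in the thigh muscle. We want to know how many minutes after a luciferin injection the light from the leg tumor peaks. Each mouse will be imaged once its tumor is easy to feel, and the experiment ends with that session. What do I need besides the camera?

This pairing of cells and host gives trouble when lungs are scored. Imaging misses its microscopic lung metastases, unlike the larger ones that glow in lungs excised from athymic nudes. That job calls for stained sections and, since labs get different results, a local comparison with imaging.

But I am timing the light from a palpable leg tumor. No mouse will be called metastasis-free, so hidden lung lesions cannot change my answer. I'll inject luciferin, image every couple of minutes at fixed, unsaturated settings, and read the peak from each leg's curve.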